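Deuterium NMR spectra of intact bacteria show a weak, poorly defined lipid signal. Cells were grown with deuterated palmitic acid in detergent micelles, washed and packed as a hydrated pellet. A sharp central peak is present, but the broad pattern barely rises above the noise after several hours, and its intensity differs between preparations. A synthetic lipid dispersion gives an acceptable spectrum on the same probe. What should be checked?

Low, variable palmitate incorporation is the likeliest cause. The sharp peak is probably deuterated water or mobile metabolites.

1. Measure labelling by GC-MS of isolated phospholipids, since whole pellets include unincorporated palmitate. If it is low, dissolve the palmitate fully in warm detergent, add it at inoculation and harvest at a fixed mid-log density. In E. coli, a fadE mutant limits breakdown.
2. If labelling is good, check pellet mass, fill the coil and retune, because salty samples lengthen pulses. Washing in deuterium-depleted buffer reduces the central peak.
3. Use a quadrupolar echo with recalibrated pulses, 40 µs spacing and a 0.5 s recycle delay, processing from the echo top.
4. Acquire fresh cells at growth temperature in 30-minute blocks to reveal deterioration.

If the signal remains weak, use rehydrated lipid extracts.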